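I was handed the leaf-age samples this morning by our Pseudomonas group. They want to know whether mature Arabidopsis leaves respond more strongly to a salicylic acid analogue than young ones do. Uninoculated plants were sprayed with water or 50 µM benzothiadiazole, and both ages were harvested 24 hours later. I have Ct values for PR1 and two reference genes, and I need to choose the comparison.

Could anything be flattening the age difference? With wild-type DC3000, I would add a coronatine-deficient strain, since coronatine can conceal mature leaves' resistance, probably by damping salicylic acid defenses. These plants received no bacteria, so that concern does not apply.

I'll proceed normally: verify stable references, calculate ΔCt, compare treated with water samples within each age, and test the age × treatment interaction. I expect stronger induction in mature leaves, but labs differ on age effects, so I'll check that it holds across our replicates.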